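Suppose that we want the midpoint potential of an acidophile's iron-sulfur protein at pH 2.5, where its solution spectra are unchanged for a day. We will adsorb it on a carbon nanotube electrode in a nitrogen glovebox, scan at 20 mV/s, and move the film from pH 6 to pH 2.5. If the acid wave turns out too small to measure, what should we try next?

Oxygen damage is the usual fear with iron-sulfur clusters, but the glovebox makes it unlikely. More significant is that the evidence for stability comes from dissolved molecules, while the measurement uses bound ones. A surface pulls on a protein's charged and hydrophobic patches, so conditions that the free molecule tolerates may deform the attached one, sometimes permanently.

Here the nanotubes supply the contact, and the acid changes the protein's charge. If the combination inactivates the film, further scans with different settings will be wasted on spoiled material, and we might wrongly decide that the protein cannot transfer electrons in acid.

An acid-stable protein can be irreversibly inactivated by acid on an electrode, probably by changing shape while still attached. The evidence is narrow, so for this protein on nanotubes it is only a suspicion. The next experiment should therefore find the usable range of this pairing.

Prepare a fresh film for each target, descending by about half a pH unit. Scan at pH 6, at the target, and at pH 6 again. Divide the final baseline-subtracted peak area by the initial one, and compare with a film given the same swaps entirely at pH 6. Where recovery falls short, repeat under a dialysis membrane to prevent escape, and add salt to test for a reversible electrostatic effect. Persistent loss, with intact solution spectra, implicates the surface. Discard those films without fitting their remnants, and repeat the recovery test on any other electrode material before trusting it at pH 2.5.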